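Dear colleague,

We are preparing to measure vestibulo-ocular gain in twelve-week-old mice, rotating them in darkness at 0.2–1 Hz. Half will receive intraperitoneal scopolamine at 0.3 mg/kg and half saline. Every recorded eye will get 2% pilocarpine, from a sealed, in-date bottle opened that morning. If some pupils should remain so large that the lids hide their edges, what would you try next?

**Reply**

Most people would suspect stale drops, but a fresh bottle each day makes that unlikely.

I would look at the fact that one of your drugs is meant to stimulate the receptor that another blocks. A preparation step like that works nicely in controls and falters under treatment. Adding more stimulant only prolongs the contest, and more of it reaches the circulation.

In your mice, scopolamine denies pilocarpine the muscarinic receptors of the iris sphincter, while the adrenergic dilator carries on. Expect widening within about seven minutes, lasting at least an hour and a half. You would lose mainly treated animals, and the few that remained might not represent their group. Carbachol would meet the same obstacle.

Keep the pilocarpine and reduce the dilator's drive with brimonidine 0.2%/timolol 0.5%. This supports recording at your scopolamine dose, although its superiority is a matter of experience and hasn't been quantified. As an unvalidated first attempt, put 1–2 μL on the eye at injection, follow with a similar volume of pilocarpine after five minutes, and wait another 15. Wick off the surplus after each drop. Because absorbed brimonidine can make mice drowsy and lower gain, compare the combination with pilocarpine alone in a few saline animals. Then settle on the smallest dose that holds tracking, and give it to both groups at every session.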